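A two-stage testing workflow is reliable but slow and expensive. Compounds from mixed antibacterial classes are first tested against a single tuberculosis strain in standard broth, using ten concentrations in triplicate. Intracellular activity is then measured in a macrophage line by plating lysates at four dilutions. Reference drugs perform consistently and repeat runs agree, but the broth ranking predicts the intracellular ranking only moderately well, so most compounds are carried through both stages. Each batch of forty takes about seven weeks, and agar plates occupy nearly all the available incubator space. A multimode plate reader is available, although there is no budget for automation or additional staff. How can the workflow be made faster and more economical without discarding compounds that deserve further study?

Replace routine CFU plating with a luminescent readout and test every compound directly in macrophages. Plating is your bottleneck, and a stricter broth cutoff would discard compounds that accumulate in cells or work best under intracellular conditions.

I would use your current strain carrying an integrated bacterial lux reporter, ideally obtained ready-made. It needs no substrate, so the same wells can be read repeatedly, with results in about a week.

- Screen in white 96-well plates at three concentrations, such as 1, 5 and 25 µM, in duplicate. Forty compounds fit on about five plates with controls and unused edges. Read on day zero and again around days three and five.
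- Run the same concentrations in broth in parallel, using the results to aid interpretation.
- Check host viability with resazurin in matching uninfected wells, since toxicity can mimic antibacterial activity.
- Advance generously, for example anything giving at least 50% intracellular inhibition at a nontoxic concentration, plus potent broth hits and borderline members of poorly represented classes. Only these need full curves.
- Reserve CFU counts for the best five to eight compounds at two concentrations, and start the next batch while they incubate.

Before switching, measure light and CFU from the same wells for 15 to 20 previously tested compounds spanning your classes and potencies. Set the cutoff to retain the known actives. Light reflects metabolism as well as bacterial numbers, so respiration inhibitors can look too potent and slow-acting drugs too weak at early reads. Keep plating two or three rejected compounds per batch to check for misses.

A fluorescent reporter is a useful alternative if many compounds target energy metabolism, although it is less sensitive and reports killing poorly. Either approach requires a reader and sealed-plate procedure approved for TB containment.

If a reporter is impractical, spot 10 µL of each dilution onto one sectored plate and count young colonies under magnification. This cuts agar use about fourfold, at some cost in sensitivity, and you can start with the next batch.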